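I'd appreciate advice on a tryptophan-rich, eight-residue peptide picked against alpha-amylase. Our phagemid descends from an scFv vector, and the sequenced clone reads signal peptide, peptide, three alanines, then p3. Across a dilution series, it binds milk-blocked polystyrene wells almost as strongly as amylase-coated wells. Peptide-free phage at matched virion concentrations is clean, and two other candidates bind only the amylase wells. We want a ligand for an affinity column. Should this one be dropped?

Treat it as nonselective in this assay and give priority to the other two. Background can be misleading when a short hydrophobic peptide is displayed through an antibody vector's long tagged linker, because the combination may stick to blocked wells. Your peptide is joined to p3 by just three alanines. There is no such linker to remove, so ordinary troubleshooting applies.

1. Decide whether you need to know what it binds. With two selective candidates available, you can reasonably shelve it now. One further plate is worthwhile if you plan to pan again under the same conditions.
2. For that plate, prepare uncoated wells and wells blocked with milk, albumin or a protein-free blocker. Prepare amylase-coated wells with each blocker too.
3. Apply a dilution series of the clone, with peptide-free phage and one selective candidate at equal virion concentrations. Include wells without phage to check the detection antibody. Keep detergent and washing identical throughout.
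4. Compare each surface with its own controls. Background confined to milk suggests binding to a milk component. Signal above control phage on bare plastic that persists across blockers suggests polystyrene binding or general stickiness, both plausible for a tryptophan-rich peptide.
5. Keep the clone only if another blocker reveals a clear, repeatable preference for amylase over several dilutions. Otherwise, drop it.
6. In future panning, first deplete the library on blocked wells without target. Alternate blockers if milk was responsible, or alternate supports if plastic was.
7. Have the surviving candidates synthesized and couple them to the resin you intend to use. Load amylase mixed with unrelated proteins, run a peptide-free resin alongside, and examine flow-through and eluate on a gel. Choose the ligand on that result, since the best peptide on phage may not be the best on a column.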